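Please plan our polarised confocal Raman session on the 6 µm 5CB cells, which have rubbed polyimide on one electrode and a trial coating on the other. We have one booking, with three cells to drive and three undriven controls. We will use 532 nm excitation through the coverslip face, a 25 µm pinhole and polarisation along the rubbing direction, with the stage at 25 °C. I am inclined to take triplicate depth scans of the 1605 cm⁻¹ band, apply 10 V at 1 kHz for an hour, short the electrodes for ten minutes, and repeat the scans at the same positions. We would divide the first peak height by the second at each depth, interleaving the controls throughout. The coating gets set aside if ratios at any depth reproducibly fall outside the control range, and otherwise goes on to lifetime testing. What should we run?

My 1605 cm⁻¹ signal depends mostly on how closely the 5CB lies along the rubbing direction, so the ratio asks whether driving leaves a lasting change in alignment. Ten volts will stand most of the molecules up, but a 6 µm layer should relax in well under a second. Ten minutes shorted is ample, and the 1 kHz drive should build up little charge. Any tilt that remains is a fair reason to distrust the coating.

Could the 5CB become something else along the way? It clears near 35 °C, but the drive dissipates very little heat, and laser warming should affect the controls equally. It could soak into the coating, pick up ions from it, or form trace breakdown products that retain the same ring band. I would probably miss those unless they disturbed alignment, and any change completed before the first scan would cancel. That limits what a pass means, but a pass only earns lifetime testing, where slow chemistry should show itself.

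The liquid could also move. Electrostatic attraction may bow the coverslip slightly and squeeze some 5CB sideways, though I expect that to be small and largely recovered during the rest. Focus drift over the hour worries me more. At either surface the signal falls steeply, so a fraction of a micrometre could produce a large ratio that all three repeat scans would faithfully reproduce. Interleaved controls capture general drift, but not a shift from handling one cell's leads. With rejection allowed at any depth, I risk discarding a good coating. Refraction and birefringence also blur the profile, but should do so equally before and after if nothing has changed.

I'll run the session as planned, with one change to the analysis. Before dividing, I'll align each pair of profiles on the coverslip-side half-height edge and use only depths between the two half-height edges, treating the controls identically. Then I'll apply my rejection rule.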